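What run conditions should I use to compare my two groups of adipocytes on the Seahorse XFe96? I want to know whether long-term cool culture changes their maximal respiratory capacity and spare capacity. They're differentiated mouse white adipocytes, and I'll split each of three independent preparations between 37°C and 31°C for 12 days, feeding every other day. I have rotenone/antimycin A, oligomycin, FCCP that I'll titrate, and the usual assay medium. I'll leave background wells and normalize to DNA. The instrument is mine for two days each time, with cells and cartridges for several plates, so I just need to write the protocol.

The setting missing from your list is the temperature of the run itself. The instrument normally sits at 37°C, which is home for one group and a sudden six-degree warming for the other, beginning during the hour of equilibration.

Suppose the cool-grown cells show greater maximal respiration there. They may have built more respiratory machinery, but warming could also provoke a response peculiar to those cells, and higher basal demand would alter their spare capacity. Running each group at its own culture temperature has the opposite problem. Respiration slows with cooling, so lower rates at 31°C could be simple kinetics, and equal rates could conceal a substantial adaptation that just offsets the slowing. You need to compare the groups at a shared temperature, and using both temperatures tells you whether the difference holds in each.

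The other explanations worry me less. DNA normalization handles differences in cell number, splitting each preparation balances the starting differentiation, and rotenone/antimycin A removes nonmitochondrial oxygen consumption. Too little or too much FCCP could create or hide a difference, but your planned titration covers that, provided it includes each group at each temperature.

I would therefore run both culture groups at both 31°C and 37°C. Since a plate can only be grown and assayed at one temperature at a time, that means four plates per preparation, with an FCCP dose range on each. Use one assay temperature per day, alternating the order between preparations. Set the instrument to 31°C the night before that run, in a room cool enough for it to hold the setting. Bring the medium to pH 7.4 at the day's temperature, and use that temperature for cartridge calibration and a 45 to 60 minute incubation without CO2.

Take three measurements at baseline and three after each of oligomycin, FCCP and rotenone/antimycin A. Calculate maximal respiration as peak FCCP rate minus the nonmitochondrial rate, and spare capacity as peak minus baseline. Then compare culture groups within each assay temperature, paired by preparation, with three as your sample size.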